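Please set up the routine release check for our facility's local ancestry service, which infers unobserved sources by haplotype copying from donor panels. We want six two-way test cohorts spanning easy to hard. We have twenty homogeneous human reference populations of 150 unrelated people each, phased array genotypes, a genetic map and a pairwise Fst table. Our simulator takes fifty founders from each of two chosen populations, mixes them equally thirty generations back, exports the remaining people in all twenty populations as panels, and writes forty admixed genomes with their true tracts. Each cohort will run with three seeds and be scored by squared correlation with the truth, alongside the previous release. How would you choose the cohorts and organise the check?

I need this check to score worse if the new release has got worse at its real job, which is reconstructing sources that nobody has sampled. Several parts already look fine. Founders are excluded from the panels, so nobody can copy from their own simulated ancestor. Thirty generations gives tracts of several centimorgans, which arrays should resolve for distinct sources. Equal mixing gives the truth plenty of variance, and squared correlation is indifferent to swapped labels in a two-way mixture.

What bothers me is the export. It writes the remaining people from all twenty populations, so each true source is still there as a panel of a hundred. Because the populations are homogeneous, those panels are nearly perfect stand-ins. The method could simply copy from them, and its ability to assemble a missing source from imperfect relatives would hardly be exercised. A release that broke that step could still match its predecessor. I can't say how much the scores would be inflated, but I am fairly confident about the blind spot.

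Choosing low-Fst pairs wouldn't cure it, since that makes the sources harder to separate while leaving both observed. I'll therefore label the results as accuracy with matched donors, so that nobody reads them as a promise about poorly represented sources. For a routine comparison between releases, though, what I need is a dependable scale of difficulty, and I should ask whether anything besides divergence could make one cohort harder than another. Uneven donor quality could, but each source keeps a hundred people from its own homogeneous population. Older admixture or a small minor contribution could, but all six cohorts are equal mixtures made thirty generations ago. Sample sizes match as well. The existing export thus makes Fst a sensible guide.

I'll sort the pairs by Fst and pick six at well-spaced values, from a distant pair that should be easy to a close pair that should be hard. With all twenty panels retained, both releases will get identical inputs and three seeds. I'll compare their squared correlations with the truth for each cohort, and look into any decline beyond seed variation before release.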